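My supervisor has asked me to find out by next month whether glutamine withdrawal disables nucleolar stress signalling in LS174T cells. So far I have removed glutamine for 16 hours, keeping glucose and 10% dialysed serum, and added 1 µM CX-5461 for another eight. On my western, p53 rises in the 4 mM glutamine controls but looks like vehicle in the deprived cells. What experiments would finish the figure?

Titrate CX-5461 in the glutamine-free medium, measuring pre-rRNA alongside p53. Your present dose can fail to reduce pre-rRNA in deprived cells, so the blot does not yet show disabled signalling. Nor should you blame translation, as uL5 and uL18 synthesis persists without glutamine.

This week, keep your timings and test vehicle, 1, 3, 6 and 10 µM in both media. Add the drug without replenishing glutamine. Amplify the 5′ external transcribed spacer by RT-qPCR and set each medium's vehicle to one. Include an MDM2 inhibitor lane to show that p53 can accumulate.

Both responses may return near 10 µM, but treat that as a first guess, particularly with dialysed serum. If they do, carry forward the lowest effective concentration. If neither moves, dosing is still suspect. Only a pre-rRNA fall with flat p53 points to a later block.

Afterwards, confirm reduced transcription by nascent RNA labelling. Test any recovered p53 with uL5/uL18 knockdown, γH2AX staining and a BMH-21 dose series, since topoisomerase II effects could also explain it.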